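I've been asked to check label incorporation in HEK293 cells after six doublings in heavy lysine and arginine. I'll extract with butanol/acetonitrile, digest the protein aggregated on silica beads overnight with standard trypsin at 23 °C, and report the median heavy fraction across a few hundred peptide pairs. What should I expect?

Digesting a solid makes me pause, because enclosed material can escape measurement. A bacterial peptide can almost vanish from chromatograms of acid-treated culture liquid, probably because membrane vesicles hold it. Something similar probably happens on these beads: heat-stable trypsin at 60 °C for 40–60 minutes finds about a quarter more proteins than the overnight digest, despite the latter's fewer missed cleavages.

But to distort a ratio, a barrier must treat its two terms differently. Heavy and light copies of a protein aggregate and digest alike. I may lose proteins, but each recovered pair keeps its proportions.

Six doublings leave at most about one sixty-fourth of the protein unlabelled, so I expect roughly 98% incorporation or better, provided the medium supplies no light amino acids. I'll digest overnight as planned and calculate heavy over total for each pair.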